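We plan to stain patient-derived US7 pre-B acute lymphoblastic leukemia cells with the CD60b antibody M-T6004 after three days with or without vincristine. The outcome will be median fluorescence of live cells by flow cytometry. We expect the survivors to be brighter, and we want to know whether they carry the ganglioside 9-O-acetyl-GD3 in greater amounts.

The primary outcome will be reported as M-T6004 reactivity. This antibody detects numerous proteins on US7 blots, including a band near 100 kDa containing nucleolin, probably because their O-acetylated sugars resemble the ganglioside's. Proteins may therefore supply an unknown part of the fluorescence.

Lipid extracts from both conditions will be examined by thin-layer immuno-overlay. We will omit alkali because it removes O-acetyl groups.

To assess proteins, replicate lysate strips will receive active or inactive 9-O-acetylesterase before antibody probing. We will include an isotype control and verify acetyl removal with esterase-inactive hemagglutinin-esterase Fc. Bands lost only with active enzyme will be scored as O-acetylated proteins that could add to staining. Persistent or isotype-positive bands will be scored as other binding or background. A blank blot will make a protein contribution less likely.

Neither assay measures the lipid's share of the flow signal. We will therefore call the ganglioside present only where the extract confirms it, and describe brighter survivors as having increased antibody reactivity.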